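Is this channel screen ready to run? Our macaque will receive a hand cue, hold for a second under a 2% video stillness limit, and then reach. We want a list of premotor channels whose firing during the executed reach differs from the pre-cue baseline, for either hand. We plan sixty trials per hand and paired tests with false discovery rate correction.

Best answer: A hold enforced by a threshold always makes me pause, because movements too small to trigger it can still follow the instruction. Their commands or sensory feedback probably account for some post-cue hand tuning that looks like selection. To mislead you, though, that activity has to be interpreted as coming from a motionless animal that knows its instruction.

Your monkey may well twitch after the cue, but your baseline ends before then, and your test window contains a full reach. A channel driven by hand movement or its feedback belongs on your list anyway. You are making no claim about the interval between cue and reach.

Run the sixty trials per hand, compare reach with baseline, and keep the channels that survive correction.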